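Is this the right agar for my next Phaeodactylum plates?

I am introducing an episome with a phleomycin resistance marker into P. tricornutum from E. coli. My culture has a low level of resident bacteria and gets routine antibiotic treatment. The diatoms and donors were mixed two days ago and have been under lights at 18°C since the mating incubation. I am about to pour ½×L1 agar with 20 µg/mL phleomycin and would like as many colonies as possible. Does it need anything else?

No, pour it as planned. Plain ½×L1 costs you colonies when you use it to raise diatoms before conjugation. At that stage, including 5% LB roughly doubles both the number of cells and the exconjugants per cell, even with a few resident bacteria around.

Your cells were mated two days ago, however, so these plates cannot affect how well they received the episome. Their job is to select the diatoms that already have it, and your recipe is the standard one. Scrape up the recovered cells, spread them, and count colonies after 7–10 days.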